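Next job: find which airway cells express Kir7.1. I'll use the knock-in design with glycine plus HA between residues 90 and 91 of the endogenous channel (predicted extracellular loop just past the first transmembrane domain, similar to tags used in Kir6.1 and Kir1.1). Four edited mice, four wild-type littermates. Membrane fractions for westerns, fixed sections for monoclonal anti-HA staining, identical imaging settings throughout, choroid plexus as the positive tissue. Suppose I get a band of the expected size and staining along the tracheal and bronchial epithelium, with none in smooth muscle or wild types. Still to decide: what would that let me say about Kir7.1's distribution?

Your antibody reports accessible HA epitope, which in these mice is made from the endogenous Kir7.1 locus. Other things could light up an airway, including autofluorescence, sticky mucus, antibody cross-reactivity and, if the monoclonal is from mouse, endogenous IgG seen by the secondary. All of these should appear equally in wild-type littermates imaged at the same settings. If the epithelium made no Kir7.1, the two genotypes would look alike there while the edited choroid plexus still stained. Your result differs from that, and the band of the expected size supports the epitope being on the full-length channel.

The tag itself deserves a thought, because an insertion in an extracellular loop could impair folding, surface delivery or conduction. To change your answer, though, it would have to change which cells contain the protein. A small coding insertion leaves the promoter in place, and a misfolded channel would most likely be retained or degraded in the cells that normally make it, so it would hardly create an epithelial signal. Tolerance of similar tags in related channels also makes serious disruption less likely. Your choroid plexus offers a useful check, since properly delivered Kir7.1 should be apical there. Conduction doesn't need to be normal for this map to hold.

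The blank smooth muscle could conceal a low level of channel or an epitope masked by fixation. Staining in the adjacent epithelium argues against general masking, so this only sets a detection limit on the negative finding.

You could say that Kir7.1 is expressed in the tracheal and bronchial epithelium and is undetectable in airway smooth muscle under these conditions. To name the epithelial cell types, co-stain with markers such as acetylated tubulin for ciliated cells, SCGB1A1 for club cells and keratin 5 for basal cells. Claims about channel activity in those cells would need functional measurements.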